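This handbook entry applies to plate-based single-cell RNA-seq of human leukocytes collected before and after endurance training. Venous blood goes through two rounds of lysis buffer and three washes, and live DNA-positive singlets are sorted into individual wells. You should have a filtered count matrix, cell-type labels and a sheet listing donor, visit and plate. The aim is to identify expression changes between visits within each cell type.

1. Budget for haemoglobin transcripts in a large minority of passing wells. Red cells and reticulocytes that survive preparation have no nucleus and can travel unnoticed with a leukocyte. Roughly two wells in five can be affected in mouse blood, but that estimate is weakly supported, so measure your human samples.
2. Score every well as the mean of log(counts per million + 1) for HBA1, HBA2 and HBB. Record globin's fraction of total counts too, since it can be substantial.
3. Plot the score and each gene, and define tiers at the valleys. Without valleys, use the continuous score. Separate peaks suggest co-sorted cells, whereas an even background shared by empty wells suggests ambient RNA.
4. Keep identifiable leukocytes with enough non-globin reads, because deleting positives as outliers wastes many good cells.
5. Add tier to the model alongside visit and donor. This is the essential step, since reads spent on globin distort both expression and gene detection.
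6. Tabulate tiers by donor, visit and plate to expose confounding. Verify that clusters do not follow tiers and that training effects remain in globin-free wells.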